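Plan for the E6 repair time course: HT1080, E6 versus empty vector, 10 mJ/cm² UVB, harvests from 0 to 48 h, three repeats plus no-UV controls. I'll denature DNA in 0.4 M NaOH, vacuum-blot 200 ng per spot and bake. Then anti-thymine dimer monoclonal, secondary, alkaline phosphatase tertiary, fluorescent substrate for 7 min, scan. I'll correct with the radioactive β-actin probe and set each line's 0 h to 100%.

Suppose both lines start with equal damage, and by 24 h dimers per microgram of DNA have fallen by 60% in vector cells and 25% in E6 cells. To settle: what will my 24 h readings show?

If these numbers came out wrong with every control looking fine, I would look first at the antibody response. The no-UV spots establish background and the actin probe corrects for retained DNA, but neither shows that fluorescence is proportional to dimers. Three antibody layers and an enzyme could compress the strongest signals, and dividing by 0 h would then understate the loss in both lines.

The compression would have to be severe to hide 40% versus 75%. A modest UVB dose leaves dimers sparsely spaced, 200 ng is an ordinary load, and seven minutes is a short development, so I think that is unlikely. A dilution series of 0 h DNA in unirradiated DNA would confirm it.

Replication also dilutes dimers without removing them, and the lines may grow differently after UV. However, your supposed falls are already per microgram, so this affects how much of the loss you can call excision, without changing the readings.

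After subtracting no-UV background and correcting for actin, expect about 40% of the 0 h signal in vector cells and about 75% in E6 cells. The E6 line will retain nearly twice as much signal at 24 h.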